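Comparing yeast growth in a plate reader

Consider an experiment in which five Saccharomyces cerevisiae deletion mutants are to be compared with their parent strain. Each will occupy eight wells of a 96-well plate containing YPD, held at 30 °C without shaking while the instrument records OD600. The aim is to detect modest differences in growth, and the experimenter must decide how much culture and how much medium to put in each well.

The most important choice is the starting density, which should be an OD600 of about 0.01 in a volume of 200 µL.

Experience with shaken flasks suggests using far fewer cells, and statistics seems to agree. The relative counting error for N founders is 1/√N, or roughly 3% for a thousand cells. This calculation, however, describes only how evenly cells are delivered. In stationary YPD wells, a sparse inoculum grows into isolated microcolonies within a day, and wells prepared identically yield different OD curves. Such scatter can hide a modest growth defect. It probably reflects the irregular positions of the cells, although true differences in biomass have not been excluded. A denser inoculum produces a uniform lawn and highly reproducible curves.

The plate is prepared as follows.

1. Grow each strain to log phase.
2. Measure its OD600 in a standard spectrophotometer, since the target refers to that instrument's scale.
3. Calculate the culture volume as 0.01 times the final volume, divided by the measured OD. For 4 mL of suspension from a culture supposed to read 0.40, add 100 µL of culture to 3.9 mL of YPD.
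4. Mix the suspension and dispense 200 µL into each well.
5. Incubate at 30 °C and take a reading every 30 minutes, leaving the shaker off.

The full volume matters, because smaller volumes at the same density give clumped cells and less consistent curves. Switching on simple shaking is no dependable substitute, as it appears to promote clumping too.

When the reader or plate type is new, first test several densities around 0.01 in at least four wells each. Inspect the well bottoms after a day, and adopt the lowest density that gives both a lawn and overlapping curves. On an established setup, start all six strains at 0.01 in 200 µL.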